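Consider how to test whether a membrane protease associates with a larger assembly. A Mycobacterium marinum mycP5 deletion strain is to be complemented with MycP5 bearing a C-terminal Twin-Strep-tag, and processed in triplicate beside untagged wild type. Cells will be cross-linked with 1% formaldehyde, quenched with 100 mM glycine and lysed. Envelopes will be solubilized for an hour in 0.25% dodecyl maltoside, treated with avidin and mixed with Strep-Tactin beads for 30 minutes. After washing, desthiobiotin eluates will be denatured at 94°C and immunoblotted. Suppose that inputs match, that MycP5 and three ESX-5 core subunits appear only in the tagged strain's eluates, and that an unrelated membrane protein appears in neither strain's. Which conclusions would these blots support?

The Twin-Strep-tag contains lysine, tryptophan and histidine residues that formaldehyde can modify, so cross-linking could reduce its capture. Here, however, MycP5 is present in the tagged eluates, so enough tag remained usable. Any loss would lower the recovery of bait and partners. It could not make three ESX-5 subunits appear only when MycP5 is tagged, and the conclusion rests on that contrast.

The matched inputs exclude differences in starting material, and the equally cross-linked wild type shows that the subunits do not bind the beads detectably on their own. The absence of the unrelated membrane protein argues against indiscriminate cross-linking or capture of unsolubilized membrane.

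The blots therefore support a specific, reproducible association of MycP5 with the ESX-5 core complex in the cell envelope. Because cross-linking preceded lysis, they are consistent with that association existing in intact cells. Which subunit MycP5 touches, how many copies are present and whether it would stay attached without cross-linking are separate questions.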